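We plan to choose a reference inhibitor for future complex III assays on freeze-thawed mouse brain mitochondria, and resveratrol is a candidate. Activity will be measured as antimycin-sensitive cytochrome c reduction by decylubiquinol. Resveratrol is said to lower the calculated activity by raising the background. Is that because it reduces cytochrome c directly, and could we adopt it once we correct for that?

At 50 μM, though not at 5 μM, resveratrol lowers the calculated activity, apparently because the antimycin-insensitive rate rises while the total holds. Direct cytochrome c reduction is only one possible reason, alongside quinol oxidation and electron transfer around the enzyme.

1. Measure the total rate, T, and the insensitive rate, B, for vehicle and each dose. Plot both beside S = T − B in the same absolute units, because S alone hides which moved.
2. Take changes from each preparation's own vehicle. A side reaction that adds equally to T and B cancels, but one that speeds up under antimycin creates a false loss, even with matched blanks.
3. If B rises as S shrinks, omit the mitochondria and test resveratrol with cytochrome c, quinol and both. A reaction here reveals side chemistry, but that chemistry could be masking real inhibition.
4. Seek independent evidence, trying oxygen consumption first, although a bypass could affect that too.
5. Until you have such evidence, choose a reference inhibitor that lowers T and leaves B unchanged.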